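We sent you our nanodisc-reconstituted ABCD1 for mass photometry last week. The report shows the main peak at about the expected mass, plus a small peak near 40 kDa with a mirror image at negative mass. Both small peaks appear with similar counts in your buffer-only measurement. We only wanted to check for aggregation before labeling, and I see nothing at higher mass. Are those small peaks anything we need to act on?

No, you don't need to act on them. A small peak near 40 kDa with a mirror image at negative mass is typical of background noise close to the instrument's detection limit. The similar counts in buffer alone show that it isn't coming from your ABCD1 preparation.

With the main peak at the expected mass and nothing above it, there is no sign of aggregation in this measurement, so go ahead with labeling. Keep the report as a baseline in case you want to compare the labeled material afterward.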